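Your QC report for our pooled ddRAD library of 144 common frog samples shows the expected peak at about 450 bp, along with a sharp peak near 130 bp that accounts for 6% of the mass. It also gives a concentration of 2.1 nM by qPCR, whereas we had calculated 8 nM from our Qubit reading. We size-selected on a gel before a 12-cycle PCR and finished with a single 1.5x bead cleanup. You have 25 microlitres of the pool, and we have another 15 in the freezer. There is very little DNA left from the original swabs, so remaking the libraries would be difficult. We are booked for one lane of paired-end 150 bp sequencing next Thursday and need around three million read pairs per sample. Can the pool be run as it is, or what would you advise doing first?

I'd advise one more cleanup before running it, which should be manageable by Thursday without remaking anything. The 130 bp peak is almost certainly adapter dimer. At 6% of the mass it represents about 18% of the molecules, and it clusters preferentially, so it could take considerably more of your reads.

- Keep your 15 µl frozen as a reserve.
- Have our 25 µl brought to 50 µl, cleaned with 0.8x beads and eluted in 15 µl of 10 mM Tris, saving the supernatant. Your 1.5x ratio was too generous to remove dimer well.
- Repeat the trace, Qubit and qPCR, aiming for dimer below about 0.5%. A second cleanup may be needed, but each can cost 20 to 30% of the library.

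The concentration gap most likely reflects DNA without two functional adapters, which Qubit counts but which cannot cluster. A dilution error, incorrect size correction or qPCR inhibition is also possible. Fresh dilutions at 1:1,000 and 1:10,000 should agree after correction, and if they do, loading should follow the qPCR value.

Expect roughly 2 nM after one cleanup, so the minimum loading concentration and volume need confirming first. If it falls short, clean and add the reserve. Failing that, amplify an aliquot for about four cycles with P5 and P7 primers and clean again. Remove the dimer before amplifying, and treat this as a fallback because it adds duplicates. I'd avoid another gel because of the losses.

Your target also requires 432 million usable pairs, so allow about 550 to 600 million raw pairs for filtering, uneven pooling and 10 to 20% PhiX to offset the low diversity at the restriction sites. Check this against your booking, since a HiSeq 4000 or NovaSeq SP lane would fall short, whereas an S4 or NovaSeq X 10B lane would be ample. If the pool still fails QC, moving the booking is safer than spending irreplaceable library.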